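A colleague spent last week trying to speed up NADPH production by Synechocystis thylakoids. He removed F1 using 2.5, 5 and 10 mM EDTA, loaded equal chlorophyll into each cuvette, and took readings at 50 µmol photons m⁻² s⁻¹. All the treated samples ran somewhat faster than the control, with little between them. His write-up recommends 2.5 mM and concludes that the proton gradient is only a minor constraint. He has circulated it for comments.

Neither conclusion follows yet. His treatment pulls off phycobilisomes together with F1, so the better-uncoupled samples probably also absorbed less light. At this intensity the two changes can balance, creating an apparent ceiling. His loading would not expose this, as the missing antennae carry no chlorophyll.

He should repeat the series with the antennae replenished in every sample, control included. After two washes into 10 mM MgCl₂ buffer, each milliliter should contain 5 µg chlorophyll plus purified phycobilisomes providing roughly 18 µg phycocyanin and 9 µg allophycocyanin. He should allow 20 minutes of dark incubation at room temperature, pellet the membranes, and remeasure, increasing the supplement until it stops helping. Blots for phycobiliproteins and F1 will show what each sample retains.

The right dose is one that nearly matches replenished, unstripped membranes given 2 mM ADP and 5 µM FCCP. With thorough stripping, he can expect around double the coupled rate. His 2.5 mM may still prove adequate, but low doses with reconstitution are not well established, and his present curve cannot decide the matter.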